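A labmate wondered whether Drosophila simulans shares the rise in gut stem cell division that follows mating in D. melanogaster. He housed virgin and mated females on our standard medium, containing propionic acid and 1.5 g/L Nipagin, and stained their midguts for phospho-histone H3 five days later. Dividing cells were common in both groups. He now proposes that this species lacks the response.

A species difference is premature until he checks the virgin food. Microbial slime can grow there despite preservatives, probably because larvae are absent, and drive enough gut division to mask mating.

He should examine surfaces daily. If they turn slimy, he should repeat with both groups on 3 g/L Nipagin, equal solvent and fresh vials every one or two days. This dose is only a practical starting point, so he must check that simulans survives and lays normally. Similar counts become persuasive only once the food stays clean and virgin mitoses are scarce.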